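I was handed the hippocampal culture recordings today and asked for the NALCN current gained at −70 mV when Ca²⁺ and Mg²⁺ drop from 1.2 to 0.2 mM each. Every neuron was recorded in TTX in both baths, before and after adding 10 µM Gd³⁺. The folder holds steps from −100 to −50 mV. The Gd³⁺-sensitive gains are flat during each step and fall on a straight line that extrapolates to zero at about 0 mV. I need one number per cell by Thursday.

I should use the current measured directly at −70 mV. For each neuron, I will subtract the normal-bath current from the low-divalent current, then take away the same difference recorded in Gd³⁺.

What would have stopped me? In neocortical cultures, reducing divalents can bring in a voltage-dependent outward current that is also sensitive to Gd³⁺. It cancels part of the inward leak near rest, so the subtraction comes out too small. It gives itself away by pulling the reversal far below 0 mV, or by rising and fading during steps to −60 or −50 mV. With data like that, I would need a rough estimate scaled from −100 mV.

These files show neither sign. The traces are flat, and the line heads for 0 mV, where NALCN should reverse. Extrapolating would gain me nothing over the value already recorded at the voltage I care about.

I will tabulate the direct values and label them as Gd³⁺-sensitive current consistent with NALCN, since firm attribution would take a knockdown or knockout.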